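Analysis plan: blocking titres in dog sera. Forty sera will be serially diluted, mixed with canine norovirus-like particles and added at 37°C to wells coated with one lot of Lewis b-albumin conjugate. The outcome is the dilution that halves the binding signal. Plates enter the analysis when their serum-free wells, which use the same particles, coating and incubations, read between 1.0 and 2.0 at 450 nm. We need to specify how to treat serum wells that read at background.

The serum-free wells on every accepted plate show strong binding of these particles to this conjugate at this temperature. That settles how a blank is read.

Blanks mislead when they are used to declare a glycan unrecognized. Canine norovirus particles can bind a glycan on albumin and miss it on polyacrylamide, and in a few experiments they bind weakly at 4°C to glycans negative at 37°C. Here, however, the coated reagent demonstrably supports binding. Poor access, poor coating, degradation, low loading or a shorter core cannot explain a blank when identically coated wells give a full signal. Nor can the temperature, which the wells share. The only difference is the serum.

We will therefore use the single conjugate at 37°C and score background readings as complete blockade. After background subtraction, percent blockade will be 100 × (1 − serum-well signal / mean serum-free signal). We will fit a four-parameter logistic curve against log dilution for each serum and report the reciprocal dilution giving 50% blockade as its titre.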